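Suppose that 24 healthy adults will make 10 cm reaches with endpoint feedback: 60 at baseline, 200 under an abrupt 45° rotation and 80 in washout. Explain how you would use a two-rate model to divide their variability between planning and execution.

**Model answer.** The division depends on an assumed noise structure, and a false constraint distorts whichever parameters remain adjustable. In NMR, wrongly forcing free and bound protein to share a relaxation rate lowers the fitted bound population, despite a good fit. Here, forcing all trials to share a planning variance would inflate execution noise and understate planning noise, despite a good learning curve.

Planning noise appears to scale with the fast state, x_f. I would therefore fit fast planning variance as s² + κ²x_f² by Kalman-filter likelihood, alongside constant-noise and error-dependent execution-noise alternatives.

Because AIC separates them only modestly, I would subtract noise-free trajectories and compare lag-one autocovariance, in 21-trial windows averaged across people, with each model's simulations. A rise after rotation onset supports growing planning noise, while a fall supports growing execution noise.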